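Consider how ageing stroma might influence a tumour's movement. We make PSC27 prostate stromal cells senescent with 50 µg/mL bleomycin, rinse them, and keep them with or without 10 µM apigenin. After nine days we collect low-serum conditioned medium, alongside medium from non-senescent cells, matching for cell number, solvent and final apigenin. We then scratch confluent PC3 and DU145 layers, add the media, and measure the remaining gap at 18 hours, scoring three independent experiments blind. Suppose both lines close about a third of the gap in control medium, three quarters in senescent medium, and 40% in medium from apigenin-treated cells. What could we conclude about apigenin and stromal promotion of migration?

My first thought is that a scratch can fill by division as well as movement, and senescent stroma does secrete growth factors. Could that explain the difference? If the gap is roughly 600 µm wide, each edge advances 100 µm in control medium, 225 µm in senescent medium and 120 µm in medium from apigenin-treated cells. That is about 6, 12 and 7 µm per hour, all reasonable crawling speeds, and no gap closes completely, so the readout has not saturated.

Against that, I take PC3 and DU145 to double in roughly 30 hours in full serum, giving at most about 50% more cells in 18 hours. Confluent layers in low serum will manage much less, and cells newly stimulated in G1 need most of the assay just to reach mitosis. I would guess the media produce a difference in cell number of 10–20% at most. If a strip 200 µm deep behind each edge turned all of that into extra area, it would add 20–40 µm, against the 125 µm needing explanation. Division could contribute a little, but it is unlikely to account for the pattern.

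I also wonder whether apigenin simply slows the cancer cells directly, or leaves fewer stromal cells to condition the medium. Either could matter, but final apigenin and cell number are both matched, so neither explains the difference between the two senescent media.

I would conclude that senescent PSC27 cells release soluble factors that promote migration of both lines, and that apigenin treatment of the stroma largely suppresses this activity. It removes 35 of the roughly 42 percentage points of extra closure, or about four fifths. That fits a dampened senescence-associated secretory phenotype, although it does not identify the factors responsible or show that senescence itself is reversed.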